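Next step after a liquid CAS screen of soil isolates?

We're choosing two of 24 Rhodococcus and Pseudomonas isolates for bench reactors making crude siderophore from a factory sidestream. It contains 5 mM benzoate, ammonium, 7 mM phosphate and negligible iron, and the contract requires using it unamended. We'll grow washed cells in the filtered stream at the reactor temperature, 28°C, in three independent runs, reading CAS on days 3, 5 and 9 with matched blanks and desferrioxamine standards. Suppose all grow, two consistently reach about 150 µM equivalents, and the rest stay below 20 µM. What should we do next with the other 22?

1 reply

That depends on whether the low readings could be hiding a better producer for your reactors. Phosphate is the obvious suspect, since it can pull iron from the CAS complex and you have nearly fifty times more of it than your best siderophore signal. But the blanks contain it too, and growth on 5 mM benzoate will consume only a few tenths of a millimolar, so they remain well matched. With usable standards and two cultures reading 150 µM in the same liquid, the assay evidently has room to respond.

The carbon supply is also informative. Your benzoate provides 35 mM carbon, and 150 µM of a siderophore containing 25 to 50 carbons accounts for roughly a tenth to a fifth of that. Desferrioxamine equivalents are only approximate, but this suggests a feasible and already generous yield. Catechol from benzoate breakdown can react with CAS, although it is normally a passing intermediate in cells growing on so little substrate, and is a weak explanation for a consistent lead in runs followed for nine days.

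Slow starters, particularly among the Rhodococcus, are not much of a worry either. Everything grew, and that amount of benzoate will probably be gone within a few days. An isolate still below 20 µM on day 9 would need to increase its output more than sevenfold with little left to eat, while the earlier readings cover one that peaks and declines.

Some of the 22 might well produce plenty on another carbon source or at lower phosphate. That would matter if you were cataloguing their abilities, but your contract fixes the medium, and you have tested that medium at the operating temperature three times. Rescuing them in a different broth could not change your choice.

Set the 22 aside, recorded as low producers in this stream, and take the two leaders into the bench reactors. With a gap that wide, I would be quite comfortable doing no further screening.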